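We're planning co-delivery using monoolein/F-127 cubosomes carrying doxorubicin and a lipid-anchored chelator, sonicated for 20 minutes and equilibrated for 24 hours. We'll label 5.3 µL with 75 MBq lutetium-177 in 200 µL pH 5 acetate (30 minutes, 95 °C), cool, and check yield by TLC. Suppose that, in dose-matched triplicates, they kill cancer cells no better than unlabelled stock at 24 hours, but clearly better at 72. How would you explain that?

Your labelled particles differ from the stock in having been heated as well as carrying lutetium, so I'd first consider whether heating could explain the result. Monoolein's cubic phase can transform near 95 °C, but it generally reforms on cooling, and F-127-stabilised dispersions usually tolerate heat well. Lasting disruption or heavy aggregation is unlikely. Warm acidic buffer could also release or degrade some doxorubicin. However, degradation would weaken killing, and faster release should show most clearly early on, so neither fits an advantage that appears only later.

Radiation fits that timing well. Lutetium-177 has a half-life of about 6.7 days, so with continuous exposure the dose at 72 hours is about 2.7 times that at 24. As a rough estimate, each MBq/mL delivers 1 Gy per day to cells on the well floor, so a few MBq/mL is ample even without uptake. Irradiated cells also usually remain alive and metabolically active for the first day, then arrest or die after attempting one or more divisions.

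I'd therefore explain the result as accumulating beta dose plus the normal delay between DNA damage and cell death, on top of the doxorubicin effect shared by both preparations. It supports an added benefit from lutetium, though it doesn't by itself show synergy or an advantage of sharing one particle. Those claims would need lutetium-only cubosomes and a mixture of singly loaded particles, with mock-labelled doxorubicin cubosomes as the closest drug-only comparator.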